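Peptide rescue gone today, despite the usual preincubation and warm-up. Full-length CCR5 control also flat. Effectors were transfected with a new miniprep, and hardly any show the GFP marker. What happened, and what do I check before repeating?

The effector transfection almost certainly failed, and the new miniprep is the prime suspect. With hardly any GFP there was probably hardly any Env, which explains both flat results. Today's run says nothing about the peptide, so leave that and the temperature steps alone.

Most likely the DNA is dirty or more dilute than it reads. Minipreps can carry endotoxin, salt or ethanol, and RNA inflates the absorbance. Look for an A260/280 of about 1.8 to 1.9 and an A260/230 near 2 or above, then check the amount by fluorescence assay or on a gel beside the old prep, where it should be mostly supercoiled. Good ratios don't exclude endotoxin, so the dependable fix is an endotoxin-free midiprep.

Next, it could be the wrong or a rearranged plasmid, as Env constructs can be unstable in bacteria. Run a diagnostic digest and sequence the whole plasmid if in doubt. If it's wrong, retransform verified DNA into a stable strain and grow at 30°C. If GFP is on a separate, unchanged plasmid, its loss points to dirty DNA or a general transfection failure instead.

Otherwise, suspect the cells or reagent. Use healthy cells at about 70% confluence, form complexes in serum-free medium, and recheck the DNA to reagent ratio.

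One small transfection will separate these. Set up the old prep, the new prep and a trusted GFP plasmid side by side, and look after 24 hours. If only the new prep fails, replace it. If everything fails, try fresh reagent and a new thaw of cells, and check the microscope with a known fluorescent sample. If everything works, it was probably a slip in that day's mix.

Repeat once GFP is back to its usual level, ideally after a quick fusion test on full-length targets so you don't waste peptide. Should GFP return without fusion, check Env expression and cleavage by western blot. If you have old DNA left, you can use it to get going now.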